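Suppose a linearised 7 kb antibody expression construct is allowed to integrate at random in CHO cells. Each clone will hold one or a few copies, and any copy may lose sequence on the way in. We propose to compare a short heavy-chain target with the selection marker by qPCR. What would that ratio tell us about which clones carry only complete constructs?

Let N copies retain the marker, and let d of them be interrupted within a given amplicon. Only uninterrupted templates amplify, so that amplicon's ratio is

R = (N − d)/N = 1 − d/N.

Damage elsewhere leaves d = 0 and R = 1. Detecting breaks at variable positions therefore requires amplicons spanning the construct, with the lowest R deciding the call. Large N hides single defects: one in twenty gives 0.95.

How cleanly real CHO clones will separate needs checking. Tile the construct, validate a cutoff against junction sequencing, and reject clones with any repeatable drop.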